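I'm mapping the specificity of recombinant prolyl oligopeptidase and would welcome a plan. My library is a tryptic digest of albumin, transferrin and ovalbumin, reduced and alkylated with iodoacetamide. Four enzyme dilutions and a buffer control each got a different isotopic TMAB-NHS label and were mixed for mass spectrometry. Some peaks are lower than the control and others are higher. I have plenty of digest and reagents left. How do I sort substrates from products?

Sort by residue content before you sort by direction. TMAB-NHS impurities can cause Tyr and His iodination and Cys cyanylation. Such losses in an enzyme tube create false substrates, while losses in the buffer tube create false products.

1. Alongside your usual modifications, search for one or two iodines on Tyr and His (+125.897 and +251.793 Da) and for cyanylated Cys (+24.995 Da). Make carbamidomethylation variable, and permit nontryptic C-termini.

2. Set aside every peptide with Tyr, His or Cys, including unmodified forms, which can be depleted without a visible side product. Alkylation should protect Cys, but it does nothing for the other two.

3. Among the survivors, identify substrates by a value of 1 − enzyme intensity / control intensity that climbs with dose and reaches at least 20%. Evaluate rising peptides separately as products, and shuffle labels when you replicate.

4. Measure the effect in your own reagents by tagging five equal portions of untreated digest. Readmit excluded peptides only if the channels agree and side products are negligible. Otherwise, state that preferences for those residues were not tested.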